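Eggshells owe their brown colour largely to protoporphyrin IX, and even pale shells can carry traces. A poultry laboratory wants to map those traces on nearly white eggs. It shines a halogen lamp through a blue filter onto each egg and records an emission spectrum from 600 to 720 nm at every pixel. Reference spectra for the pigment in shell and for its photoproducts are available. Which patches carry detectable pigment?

A shell both emits and reflects. Its broad native fluorescence contributes a slope −u across the window. Red lamp light slipping through the filter bounces off the shell and can contribute a slope +v, which dark subtraction leaves intact. The total slope, v − u, varies with gloss and angle and has no guaranteed sign.

The model is therefore

F(λ) = a·S(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60,

where S is the pigment reference and Pₖ are the photoproducts. Fit with a and cₖ nonnegative, but with b₀ and b₁ unbounded.

Forbidding positive b₁ would leave a ramp unexplained, enlarging the errors. Since the main pigment peak sits in the shorter half of the window, it would probably also reduce a.

The residual variance s² and design matrix A give the covariance s²(AᵀA)⁻¹, and hence a 99.99% half-width h for a. Shade pixels by max(0, 1 − h/a), using zero if a vanishes.

This reasoning is borrowed from tissue imaging. Check it on pigment-free shell by looking for structured residuals and by recovering numerically added peaks.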